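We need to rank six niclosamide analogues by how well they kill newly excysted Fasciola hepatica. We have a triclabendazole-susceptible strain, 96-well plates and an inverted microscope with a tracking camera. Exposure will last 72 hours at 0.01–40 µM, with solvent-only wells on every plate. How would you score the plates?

People often fear that juveniles will decline in culture anyway, but your solvent wells will reveal that. I'd think harder about the camera, which records an effect short of the one you want. Counting an intermediate stage overstates the yield whenever things can halt there. In Hydra, gadolinium multiplies the cups with which cells engulf fluid, without detectably adding dye-filled vesicles, possibly because the cups stall.

Your flukes can halt at paralysis. Niclosamide can leave them entirely still yet alive at about a thousand times its motility IC50, and I'd suspect the same of its analogues. Triclabendazole stops movement less potently, yet kills at 40 µM. Tracking could therefore put a poor killer first.

Use the camera for motility inhibition only, and rank killing by live/dead staining. After the last recording, give the animals three washes in warm phosphate-buffered saline. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, and leave for 20 minutes in the dark at 37°C. Check that solvent controls are green and that flukes given 40 µM triclabendazole for 72 hours are red. Then compare the analogues by their red-only fractions at each dose.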